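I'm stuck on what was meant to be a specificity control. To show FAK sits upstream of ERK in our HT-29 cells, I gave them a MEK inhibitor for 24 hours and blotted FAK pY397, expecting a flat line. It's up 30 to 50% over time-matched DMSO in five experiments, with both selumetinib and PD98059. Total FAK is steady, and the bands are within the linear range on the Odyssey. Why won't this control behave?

Your control is probably reporting real feedback. Five experiments with two different inhibitors is convincing, and MEK inhibition is known to activate FAK. FAK can still be upstream of ERK, since a flat line assumes no feedback.

1. Blot pY397 and phospho-ERK at 0.5, 2, 6 and 24 hours. An early rise suggests loss of ERK's negative feedback, while a late one suggests receptor rewiring or altered adhesion, so photograph the cells and match their density.
2. Test your hypothesis with 1 µM PF-573228 for 1 and 24 hours, confirm that pY397 falls, and check which way phospho-ERK moves. FAK inhibition lowers it in some systems, but in others it holds steady or rises early and stays high, so a rise wouldn't rule out FAK being upstream. Back it up with FAK siRNA.

HT-29 carries BRAF V600E, so ERK may barely respond to losing FAK. If so, try a RAS/BRAF wild-type line. Either way, report the pY397 rise as a finding.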